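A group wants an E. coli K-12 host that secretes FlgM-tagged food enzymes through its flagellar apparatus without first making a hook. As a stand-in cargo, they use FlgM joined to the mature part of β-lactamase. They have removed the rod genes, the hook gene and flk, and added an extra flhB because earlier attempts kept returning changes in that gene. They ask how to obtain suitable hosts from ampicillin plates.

Start from how a colony arises. A cell survives when enough β-lactamase reaches its periplasm by any path, so the mutant frequency is approximately a sum:

F = B + S + L + P + R.

Here B represents recessive flhB alleles, S represents secY (prl) alleles that let Sec carry signal-less proteins, L represents acquired signal peptides, P represents partial defects in the FliPQR pore, and R covers everything else.

Normally B dominates. The extra flhB removes it, so the secY share becomes S/(S + L + P + R). This can be about half, and such hosts are useless for flagellar secretion. Sequencing the cargo and flagellar genes will never reveal their mutation. The procedure therefore separates the terms.

1. Because the remaining sum may be near one per billion, plate about a billion cells from each of at least ten independent cultures, keeping the extra flhB expressed. Try bile-salt agar with 15 µg/mL ampicillin, calibrated against the parent. Replica-plate, and retain all colony sizes.
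2. Delete fliP in each isolate. S and L stay resistant. Distinguish them by sequencing secY and looking for deletions joining the flgA signal peptide to the reporter.
3. Return to the other original isolates, and separately remove fliK and restore flk. Either should silence P. A faulty pore probably delays FliK long enough to act on FlhB, so needing FliK does not imply a rod or hook. The delay has not been measured directly.
4. Determine ampicillin minimum inhibitory concentrations with FlgE-Bla and FliK-Bla in rodless cells. P usually lowers them, but not always, so sequence fliP, fliQ and fliR regardless. Weak export could also limit enzyme yield.
5. If one allele recurs independently and proves recessive, supply its wild-type gene and select again to uncover rarer classes.

These expectations rest on limited Salmonella evidence. Use step 2 to establish the split in K-12.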